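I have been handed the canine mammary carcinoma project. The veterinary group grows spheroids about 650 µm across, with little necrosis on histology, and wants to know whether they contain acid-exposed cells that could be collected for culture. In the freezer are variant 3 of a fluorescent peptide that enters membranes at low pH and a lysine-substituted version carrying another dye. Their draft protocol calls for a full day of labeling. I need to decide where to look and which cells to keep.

A rushed answer would put the strongest labeling at the surface and send the wrong cells for culture. It is easy to reason that a membrane-binding peptide like pHLIP will barely reach the middle. But inserted peptide is probably retained, so even partial insertion adds up over a day and outweighs slow penetration. I should expect a core much brighter than the rim, a trough at roughly 50-100 µm, and moderate nonspecific adsorption in the outer 50 µm.

My plan is as follows.

1. I will pick spheroids of at least 500 µm, so that they can acidify, and reject necrotic batches because necrosis can disturb labeling.
2. I will incubate them intact with 2 µM pHLIP variant 3 for 24 hours. Parallel spheroids get the lysine version, K-pHLIP, which cannot insert in response to acid.
3. After washing and fixing in 4% paraformaldehyde, I will cut 5 µm cryosections through the equator, since a glancing cut could miss the core.
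4. I will subtract background and plot intensity against depth in 20 µm bins, which should resolve the trough.
5. I will call tissue acidic where the probe climbs beyond the trough and the control does not. Because our dyes differ, I will use S(d) = P(d) − K(d) × P(rim)/K(rim), with P for probe intensity, K for control intensity and d for depth.
6. For collection, I will label unfixed spheroids with both peptides, dissociate them, compensate for spectral overlap, and sort pHLIP-positive, control-negative cells. A gate on pHLIP alone would admit rim cells. The pHLIP-negative cells will be my reference, and enriched oxidative phosphorylation and fatty acid metabolism transcripts would lend indirect support.

The pattern is known from just one colorectal line, so I must find the boundaries in these dog cells myself. If the core is dim, I will vary incubation time and spheroid size to separate poor delivery from weak acidification. I cannot quote pH values without independent calibration.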